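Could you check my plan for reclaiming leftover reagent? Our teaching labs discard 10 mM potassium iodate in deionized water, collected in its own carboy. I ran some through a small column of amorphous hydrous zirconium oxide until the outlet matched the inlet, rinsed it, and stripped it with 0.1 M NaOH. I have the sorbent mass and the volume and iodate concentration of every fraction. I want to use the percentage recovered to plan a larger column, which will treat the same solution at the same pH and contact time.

Your plan is sound. A recovery figure from concentrated pure iodate misleads when it is applied to a more dilute feed containing sulfate. Concentrated loading leaves a residue that resists alkali, and this largely disappears with the dilute mixture, possibly because sulfate blocks the sites responsible. Your carboy, however, holds the very solution you tested. Any residue in your test is one you should also expect in service, so calculate recovery directly.

1. Find the uptake per gram as q = Σ(C₀ − C)ΔV/m. Here C₀ is the feed concentration, C is the concentration of each loading fraction, ΔV is its volume, and m is the sorbent mass. Using mmol/L, liters and grams gives mmol/g.
2. Check that the last NaOH fractions contain negligible iodate, and continue stripping if they do not. Multiply concentration by volume for each strip fraction and add the amounts.
3. Divide that total by qm to obtain recovery. With this feed, expect roughly a tenth to a fifth of the bound iodate to stay behind. Confirm any shortfall by measuring iodine on a small weighed portion of the solid, and allow for the mass removed.
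4. Rinse the bed and pass 0.1 M HCl until the outlet pH equals the inlet pH. Most uptake depends on protonated hydroxyl groups, so a bed left alkaline will bind much less next time.
5. Repeat the loading, stripping and acid treatment several times. Report the first cycle separately, since fresh oxide may behave differently from reused oxide.
6. Estimate the yield of each large batch by multiplying the larger bed's mass by the measured uptake per gram and the measured recovery. Use the first cycle for startup and the later cycles for routine operation.

You have no reason to dilute the feed or add sulfate, because your test already represents the job.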